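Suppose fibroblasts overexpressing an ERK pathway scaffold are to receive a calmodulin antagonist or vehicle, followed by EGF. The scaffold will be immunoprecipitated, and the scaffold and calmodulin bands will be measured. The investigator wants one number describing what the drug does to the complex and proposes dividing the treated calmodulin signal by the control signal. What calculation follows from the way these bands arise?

Both samples receive EGF, and EGF itself changes the quantity being measured. In starved mouse embryo fibroblasts with about ninefold KSR1 overexpression, it eliminates nearly all recovered calmodulin within about a minute. CGS9343B prevents this without shifting resting binding. Other cells or endogenous expression call for checking that pattern.

A calmodulin band reflects how much scaffold was captured and how much calmodulin accompanied each unit. Assuming signals are proportional to protein amounts, R = calmodulin signal / precipitated scaffold signal cancels capture differences. Scale resting vehicle to 1.

Let B be a treatment's resting R and f the fraction lost on stimulation. Then R(stimulated) = B(1 − f). A single stimulated reading cannot separate these two unknowns. Because f is nearly 1 in vehicle, the proposed quotient also has a denominator near zero and suggests greatly increased binding. A resting reading supplies B but says nothing about f. Together, they give:

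R(stimulated) − R(resting) = −Bf.

With B near 1 in both treatments, complete loss yields about −1 and complete protection about 0. Blocked release through calmodulin antagonism is the likely explanation, but the algebra does not depend on it.

To obtain these terms, preserve binding with 1 mM calcium in lysis and wash buffers, since 1 mM EGTA sends every R to background. Establish the stimulus response using 16 hours of serum starvation, then 100 ng/ml EGF for 0, 1, 5 and 10 minutes, with an IgG precipitation control. Next, supply vehicle or 40 μM CGS9343B throughout starvation and collect each with and without 10 minutes of EGF, together, in three or more independent experiments. Confirm unchanged viability, protein abundance and resting MEK and ERK binding. Attribution to calmodulin starts with an input blot for phosphorylated receptor, where a fall points upstream, followed by trying a structurally unrelated antagonist if activation is intact.

Replace the single quotient with the two within-treatment differences, and report both resting values beside them.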